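Checked only before and after allergen exposure, the dye PKH26 seems to stay in mouse lung macrophages. That reading is too hasty. Dendritic cells can briefly carry it in between, possibly by engulfing labelled cells.

Similarly, blocking the trafficking protein dynamin fills a larval fly's gut with fat within hours. A day later the droplets have largely gone, possibly because uptake also fails. In each case, the endpoint conceals an episode.

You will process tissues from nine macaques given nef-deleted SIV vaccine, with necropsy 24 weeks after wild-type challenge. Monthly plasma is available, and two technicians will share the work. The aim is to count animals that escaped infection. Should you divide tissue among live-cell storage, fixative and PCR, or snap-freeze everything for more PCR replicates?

Here too, a long wait gives an early event time to disappear, although the mechanisms differ.

| System | Early event | Late impression |
|---|---|---|
| Lung | Dye in other cells | Specific label |
| Gut | Fat retained | Export unaffected |
| Macaque | Infection, then control | Never infected |

PCR alone may therefore exaggerate protection, and replicates cannot recover cleared virus. The first two problems call for earlier harvests. At a late necropsy you need a lasting trace, and Nef, which the vaccine lacks, probably supplies one.

Divide the tissue. Stimulate mesenteric lymph node cells for about 14 hours with challenge-specific Nef peptides at 5 µg/ml, and measure cytokines above medium-only background. Stain fixed spleen for wild-type Nef. Include vaccinated, unchallenged controls, since neither test's accuracy is established. Report animals with only reproducible Nef traces as probable controlled or cleared infections, separately from overt infections and from animals negative in every assay.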